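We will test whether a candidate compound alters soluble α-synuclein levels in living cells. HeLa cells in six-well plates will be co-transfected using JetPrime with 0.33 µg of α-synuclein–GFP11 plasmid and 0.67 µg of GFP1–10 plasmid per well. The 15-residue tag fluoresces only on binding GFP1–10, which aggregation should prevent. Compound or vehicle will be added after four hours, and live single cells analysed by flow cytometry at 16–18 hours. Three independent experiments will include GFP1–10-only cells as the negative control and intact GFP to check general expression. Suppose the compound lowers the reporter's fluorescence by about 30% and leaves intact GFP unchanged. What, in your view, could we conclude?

Fluorescence requires an accessible GFP11 tag to meet a functional GFP1–10 fragment, so the first concern is that scarce detector could cap the signal. The detector plasmid is supplied in twofold excess by mass, which favours adequate supply without guaranteeing protein excess. More importantly, a cap would flatten the response to α-synuclein, hiding or understating a decrease. It would not itself create a 30% fall between identically transfected wells.

To produce that fall artificially, the compound would have to reduce functional detector or hinder complementation. Unchanged intact GFP argues against general effects on transfection, expression, chromophore maturation or optical quenching. A selective effect on the split fragments remains possible, but nothing given suggests one. GFP11 fused to an unrelated soluble protein would be a suitable follow-up check.

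The likeliest reading is therefore that the compound lowers the amount of soluble, accessible tagged α-synuclein in these cells. The 30% describes the reporter signal and need not equal the change in protein, since complementation is essentially irreversible and accumulates over the treatment. The result does not by itself establish aggregation, because faster degradation or reduced production of α-synuclein would look the same. Immunoblotting total, soluble and insoluble fractions would distinguish a shift into aggregates from a loss of protein.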